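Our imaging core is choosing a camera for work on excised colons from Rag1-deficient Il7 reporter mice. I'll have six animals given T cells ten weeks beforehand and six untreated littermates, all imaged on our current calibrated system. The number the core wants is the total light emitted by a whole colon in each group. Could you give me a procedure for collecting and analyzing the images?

Ordinary matched imaging will answer this. Trouble arises when colon brightness is read as expression per cell, since T-cell transfer can thin the wall and reduce light while Il7/β-actin goes up. That pattern differs between labs and needs checking by anyone asking about gene regulation. Your core wants the light from the whole organ, which is exactly what the camera measures.

1. Image both groups at the same time of day, alternating treated and untreated animals so that instrument drift affects them equally.

2. Give the same substrate dose per body weight by the same route. Fix the intervals from injection to dissection and from dissection to imaging, because the signal changes with time.

3. Remove each colon at the same anatomical landmarks, clear its contents in the same way, and lay it flat without overlaps. Keep it moist and hold the stage temperature constant.

4. Use one exposure, aperture, binning and field of view throughout. Choose settings that leave the brightest colon unsaturated and the dimmest above background, and record them for the core.

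5. Draw a region enclosing the entire colon, and measure an equal empty region. Subtract the background flux from the colon's flux to obtain net photons per second.

6. Keep that total as it is. Dividing by weight, area or cell number would turn it into a quantity the core didn't request. A smaller colon that emits less light really does give the camera less to detect.

7. Plot one value per mouse. Give each group's mean and range, and calculate the treated mean divided by the untreated mean, with a confidence interval.

Send the core those totals with your acquisition settings, and have them choose a camera that covers the dimmest and brightest colons with room to spare.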